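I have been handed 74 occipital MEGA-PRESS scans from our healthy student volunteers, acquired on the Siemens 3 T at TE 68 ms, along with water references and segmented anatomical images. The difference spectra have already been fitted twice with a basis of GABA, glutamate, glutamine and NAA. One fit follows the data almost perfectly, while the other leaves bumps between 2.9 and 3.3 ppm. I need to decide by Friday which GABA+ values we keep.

Nothing in that basis represents macromolecules, which make up about half the 3.0 ppm peak, so where did the neat fit put them? GABA may have broadened over both them and the separate 3.2 ppm feature, inflating estimates and blurring differences between people. Residual size therefore cannot decide this.

I'll overlay the group-mean data, components, baseline and residual, and favour the fit whose GABA stays off 3.2 ppm and whose baseline doesn't rise under 3.0 ppm, bumps and all. Then I'll rank-correlate water-referenced, tissue-uncorrected estimates with grey matter fraction, since grey matter holds more GABA, and distrust a clearly weaker fit.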